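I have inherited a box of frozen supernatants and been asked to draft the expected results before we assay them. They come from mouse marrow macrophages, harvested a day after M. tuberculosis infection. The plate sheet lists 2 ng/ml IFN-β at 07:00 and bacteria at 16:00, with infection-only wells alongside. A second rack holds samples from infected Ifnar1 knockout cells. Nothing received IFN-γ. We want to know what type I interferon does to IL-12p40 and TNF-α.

The nine hours between those entries matter most. I would have argued that more IL-10 means less IL-12p40 and TNF-α, but that fits interferon given near infection. After an 8–12 h lead, I should predict increases in all three.

That reversal rests on little replication, and this box lacks simultaneous treatment. Before claiming it, I need both schedules in one run, each compared with infection alone.

The knockouts get their own line in my draft. Losing endogenous signaling should lower all three cytokines, which I could not deduce by inverting simultaneous addition.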